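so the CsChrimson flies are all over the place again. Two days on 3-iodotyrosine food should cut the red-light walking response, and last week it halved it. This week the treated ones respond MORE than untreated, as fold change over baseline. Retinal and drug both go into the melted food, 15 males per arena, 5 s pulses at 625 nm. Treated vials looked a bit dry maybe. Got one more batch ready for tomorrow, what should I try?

I suspect the fold change. Dopamine depletion can reduce spontaneous walking, and a lower baseline inflates the ratio: going from 1 to 5 mm/s is fivefold, while 5 to 15 is only threefold.

Before tomorrow, plot raw baseline and stimulated speeds for both weeks. That should separate the main possibilities:

1. If treated baselines fell and stimulated speeds are still below controls, the drug is probably working. Report absolute speeds and the increase in mm/s for both weeks.
2. If treated flies really walk as fast or faster, suspect the dry food. Flies that eat less get less drug, and hunger and thirst alter activity. Move both groups onto fresh, moist food today, keeping their treatments. Blue food dye in a spare vial of each will show within a few hours whether they are feeding.
3. If the untreated response fell, check retinal and light delivery. Add retinal once the food has cooled to about 50 °C, typically to 0.2 to 0.4 mM, then split that batch and mix the drug thoroughly into half, so both groups get the same retinal. Wrap the vials in foil and measure irradiance at each arena.

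Tomorrow, keep the dose and pulse settings from the week that worked. Load without CO2, allow 15 to 20 minutes to settle, and run both groups together at the usual time of day, swapping arena positions between runs. Record a couple of minutes of baseline, then give about five pulses at least a minute apart. Count each arena as one replicate, since the males disturb one another, and aim for six or more per group from several vials.

If tomorrow's vials are already badly dried out, I'd give the flies two full days on fresh food and test later. Should the increase persist in raw speed with good feeding, it may be real, and adding an L-DOPA rescue group (about 1 mg/ml) would test whether it comes from dopamine loss.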